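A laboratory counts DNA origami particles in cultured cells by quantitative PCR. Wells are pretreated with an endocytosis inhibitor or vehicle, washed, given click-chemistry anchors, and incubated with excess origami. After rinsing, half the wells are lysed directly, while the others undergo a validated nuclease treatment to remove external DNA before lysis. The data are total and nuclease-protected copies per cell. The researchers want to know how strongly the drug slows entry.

A particle counted inside has passed through two events, attachment and entry. Let B be the average number on a cell's surface during an incubation of length t, and let k be the entry rate per bound particle. Neglecting degradation and recycling, the internal count is approximately N = k × B × t.

Dividing treated by vehicle cancels the time:

N(treated)/N(vehicle) = [k(treated)/k(vehicle)] × [B(treated)/B(vehicle)].

The internal ratio therefore measures the change in entry rate only if B is unchanged. Nor must B rise when N falls, because the medium keeps supplying particles and their sum is not fixed. Pretreatment can actually lower binding, even through chemical anchors that should need no endocytic machinery. Plan for both counts to fall, in which case N alone overstates the block.

The procedure follows from this relationship.

1. Limit avoidable changes in B. Titrate the drug against binding and viability, keep buffer and treatment order constant, and check anchor loading with a fluorescent complementary strand.

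2. Measure both populations. After background correction, take protected copies as internal and total minus protected copies as surface, carrying the uncertainty through the subtraction.

3. Calculate I = treated internal / vehicle internal and S = treated surface / vehicle surface. If the endpoint surface ratio represents the whole incubation, I/S approximates the relative entry rate.

4. Read I well below S as probable inhibition of entry. If they are similar, lost attachment could account for the result.

5. Relax the assumption of proportionality, since uptake can rise less steeply than binding. Titrate origami on vehicle-treated cells, plot internal against surface copies, and see whether treated wells lie below the curve.

6. Test any pathway assignment with another anchor chemistry, unanchored origami, and binding at 4 °C.

The evidence for binding loss comes from one cell type and particle shape, and its mechanism is unknown. The cold assay checks whether it occurs in these cells.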